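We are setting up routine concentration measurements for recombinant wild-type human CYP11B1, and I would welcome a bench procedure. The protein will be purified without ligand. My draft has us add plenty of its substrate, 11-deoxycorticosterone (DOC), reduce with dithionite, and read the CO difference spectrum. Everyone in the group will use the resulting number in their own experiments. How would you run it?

Leave DOC out of the CO sample and use the detergent Cymal-5. Dithionite reduces DOC-saturated CYP11B1 incompletely, possibly owing to a very low redox potential or to hindrance by the bound steroid. Your draft can therefore leave enzyme unconverted. It can also give a low concentration, probably because that ferric enzyme cannot bind CO. In Cymal-5, the wild type converts fully.

1. Prepare 50 mM potassium phosphate at pH 7.4 with 150 mM NaCl, 20% glycerol and 0.05% Tween 20. Blank a 1 cm cuvette with it.

2. Dilute the ligand-free protein to about 1 µM at room temperature, note the dilution, and record an absolute spectrum.

3. Add Cymal-5 to 5 mM and scan. The ferric heme shifts to high spin, as it does with substrate.

4. Add dithionite and save the reduced spectrum. Then introduce CO in a fume hood and scan again.

5. Examine that last spectrum before subtracting anything. The complex absorbs near 448 nm. A peak persisting near 392 nm marks unreduced enzyme, and one near 420 nm may be inactive P420.

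6. Subtract the reduced spectrum from the CO spectrum and calculate (ΔA450 − ΔA490) / 0.091 to obtain µM.

7. For an estimate that bypasses reduction, add 400 µM DOC to a second aliquot. Confirm the high-spin maximum near 392 nm and calculate µM as A393 / 0.096. This uses the general high-spin P450 coefficient of 96 mM⁻¹ cm⁻¹.

8. Correct both values for dilution and compare them.

Have people draw enzyme for activity assays from the untreated stock, as Cymal-5 might interfere with catalysis.

Release the CO concentration to the group when the spectra show full conversion without P420 and the two values match. Until then, regard it as a lower bound and circulate the A393 estimate.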